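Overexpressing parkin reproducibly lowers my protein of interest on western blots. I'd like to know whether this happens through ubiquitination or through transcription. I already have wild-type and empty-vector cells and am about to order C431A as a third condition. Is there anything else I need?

Yes, order intact parkin with an N-terminal nuclear export signal. Mutating C431 can knock out repression too, so recovery with C431A could falsely suggest degradation.

Confirm that the fusion is depleted from nuclei, match wild-type expression to it, and measure target mRNA and protein. If export restores both, repression is likely. If mRNA recovers but protein stays low, parkin probably does both jobs. If protein falls with both constructs and mRNA never changes, suspect degradation.

Evidence for this approach is limited, and export also removes nuclear degradation, so check half-life and promoter binding.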